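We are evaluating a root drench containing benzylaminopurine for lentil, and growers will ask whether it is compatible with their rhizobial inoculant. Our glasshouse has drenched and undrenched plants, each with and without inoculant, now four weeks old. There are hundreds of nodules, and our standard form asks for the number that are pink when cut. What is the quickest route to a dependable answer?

First test whether colour tracks infected cells in your lentils. Section pink and pale structures centrally from every group bearing them, stain with 0.05% toluidine blue at pH 4.4, and look for large central cells with dark purple contents. Drench-only and inoculant-only plants provide negative and positive references. In chickpea, this cytokinin can produce pink, peripherally vascularised pseudonodules without rhizobia, which could make an inhibitory drench look compatible. That evidence is limited and may not extend to lentil. Use your form if colour and cells agree, and otherwise score from sections.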